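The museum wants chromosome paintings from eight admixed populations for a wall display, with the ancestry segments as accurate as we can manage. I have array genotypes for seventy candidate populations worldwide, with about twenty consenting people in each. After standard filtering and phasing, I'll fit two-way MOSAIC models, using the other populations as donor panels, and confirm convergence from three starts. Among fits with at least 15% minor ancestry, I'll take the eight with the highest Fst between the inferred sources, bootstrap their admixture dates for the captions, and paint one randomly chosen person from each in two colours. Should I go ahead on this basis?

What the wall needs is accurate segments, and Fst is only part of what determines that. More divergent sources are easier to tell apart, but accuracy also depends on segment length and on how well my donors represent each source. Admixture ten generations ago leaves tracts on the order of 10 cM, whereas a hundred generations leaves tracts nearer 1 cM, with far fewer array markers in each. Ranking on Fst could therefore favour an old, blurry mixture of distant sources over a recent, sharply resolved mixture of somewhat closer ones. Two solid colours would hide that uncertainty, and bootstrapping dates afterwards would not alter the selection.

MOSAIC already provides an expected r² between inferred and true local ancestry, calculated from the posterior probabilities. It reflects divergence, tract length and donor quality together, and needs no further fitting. However, a score computed from the model's own probabilities can only be trusted as far as its inputs allow. Do my panels contain the contrast needed to recognise each ancestry? A segment gets its colour from the donors it resembles, so some donors must be appreciably closer to one source than to the other. A large Fst between the sources doesn't guarantee that. Where the contrast is missing, I risk a poor painting, and the model's confidence might not fully reveal it. Three starts would all share the same inadequate donors.

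I'll drop the Fst ranking and shortlist converged fits with at least 15% minor ancestry by expected r². For each, I'll tabulate every panel's Fst to the two reconstructed sources. Nearly equal distances throughout, especially with the same panel closest to both, will count against a fit, although this is only a rough diagnostic. The eight highest-scoring fits whose donors clearly separate the sources will get bootstrapped dates and one randomly chosen painting each.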